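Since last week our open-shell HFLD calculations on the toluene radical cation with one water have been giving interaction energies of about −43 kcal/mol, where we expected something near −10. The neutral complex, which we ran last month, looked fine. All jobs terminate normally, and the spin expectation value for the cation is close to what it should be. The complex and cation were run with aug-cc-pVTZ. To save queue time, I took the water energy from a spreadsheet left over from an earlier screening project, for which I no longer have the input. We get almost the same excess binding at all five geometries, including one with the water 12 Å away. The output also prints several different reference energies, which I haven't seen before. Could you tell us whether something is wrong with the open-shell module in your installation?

The spreadsheet water energy is almost certainly the culprit, rather than the module. A constant excess that persists at 12 Å, where binding should be only a few tenths of a kcal/mol, indicates mismatched monomer energies. A smaller basis for water could explain all 33 kcal/mol.

1. Rerun water with the complex's settings. Hartree-Fock/aug-cc-pVTZ gives about −76.06 hartree, so a spreadsheet value near −76.01 would confirm this.

2. Check which reference energies you subtracted, since mixing types also leaves an offset. Several are normal, because open-shell jobs print both UHF and quasi-restricted values. Use the UHF energy for both complex and cation, then add the interfragment dispersion. Only the dispersion step needs quasi-restricted orbitals, and UHF tends to be a little more accurate for aromatic cations with water when spin contamination is small, as yours is.

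3. Confirm that the 12 Å result is now near zero.

Meanwhile, subtracting the 12 Å complex energy from the others gives good estimates, provided the monomer geometries match.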